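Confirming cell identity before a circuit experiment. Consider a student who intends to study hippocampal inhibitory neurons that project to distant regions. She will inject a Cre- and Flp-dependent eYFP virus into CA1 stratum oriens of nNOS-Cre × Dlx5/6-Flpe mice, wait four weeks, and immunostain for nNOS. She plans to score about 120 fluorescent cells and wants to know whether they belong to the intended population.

Her most consequential choice comes at dissection. After the familiar two days in 4% paraformaldehyde, only about a third of these somata stain, so she could expect some 40 positives and might conclude that the label is leaky. With brief 1% fixation, she could expect about three quarters, or 90. Much of the apparent mismatch is nNOS that heavy fixation has made undetectable.

She should drop-fix in 1% paraformaldehyde for less than 24 hours, then stain 50 µm sections with rabbit anti-nNOS (Cayman 160870, 1:1000). The separate contributions of strength and time remain unresolved, so both are kept low.

Next she should trace the processes of any negative somata, because some cells stain only in their dendrites. Signal counts only if it lies within the eYFP-filled cell. Since the specificity of the added staining is still open, she needs a no-primary control and ideally knockout tissue. Injected mice lacking either recombinase should show no eYFP.

With those controls clean and roughly three quarters of somata positive, she should proceed to the circuit experiment.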